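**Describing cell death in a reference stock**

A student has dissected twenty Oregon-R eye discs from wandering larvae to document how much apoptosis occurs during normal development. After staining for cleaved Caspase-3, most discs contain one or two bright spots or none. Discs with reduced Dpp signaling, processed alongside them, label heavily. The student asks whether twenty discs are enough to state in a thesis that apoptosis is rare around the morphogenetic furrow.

Stain the reference stock for cleaved Dcp-1, a fly effector caspase, before making that statement. The Caspase-3 antibody can leave normal discs almost empty even when it detects induced death well. The Dpp control shows that the procedure worked, but it does not establish sensitivity to ordinary developmental death. Additional discs would carry the same bias.

Dcp-1 may expose a band of apoptotic progenitors immediately anterior to the furrow. The evidence is limited, and normal discs are nearly blank in some laboratories for reasons nobody has established, so find out what your stock shows.

1. Divide sibling discs between two tubes, since both primary antibodies come from rabbit. Use anti-cleaved Dcp-1 (Cell Signaling, Asp216), initially at 1:200, in one and anti-cleaved Caspase-3 in the other.
2. Counterstain with phalloidin to find the furrow. Acquire confocal stacks and examine the strip just in front of it.
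3. Make maximum projections and outline the eye field anterior to the furrow. Including the whole disc would dilute a narrow band.
4. Pick a threshold that captures labeled cells. Hold it and the microscope settings constant throughout.
5. For every disc, calculate the apoptotic index as Dcp-1-positive pixels inside the outline divided by all pixels inside it. This is an area fraction and gives no death rate.
6. If signal appears, knock down *reaper*, *hid* and *grim* together in progenitors, for example with *optix*-GAL4. Specific signal should drop almost to zero.

The thesis should give the marker, the position of any labeling and the index. An absent band means neither that the stain necessarily failed nor that no cells die. If both antibodies show little, write, "Little apoptosis was detected with either marker under these conditions." Until then, say only that few cells were labeled by anti-cleaved Caspase-3, which may underdetect apoptosis in normal eye discs.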